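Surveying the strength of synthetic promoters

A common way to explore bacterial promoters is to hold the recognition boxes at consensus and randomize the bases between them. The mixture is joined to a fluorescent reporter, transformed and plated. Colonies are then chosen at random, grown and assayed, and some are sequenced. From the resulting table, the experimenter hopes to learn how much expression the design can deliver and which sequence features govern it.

Random picking samples only the variants that cells can tolerate. With a nearly optimal promoter design, most variants may never form colonies. Those remaining give a believable spread of strengths with an artificially low top, and further picking cannot restore the missing ones. Establish whether this has happened before interpreting the table.

First, prepare two controls beside the main library. Give one a suboptimal spacer length to lower its activity, and place the randomized region in the other without promoter boxes. Use equal DNA amounts and one batch of competent cells, and replicate each assembly. Everything else rests on these controls.

Second, calculate survival as main library colonies divided by control colonies. Suspect selection when the shortfall exceeds the scatter among replicates.

Third, sequence several dozen clones per library. A motif of k specified bases at a fixed position has a chance frequency of 1/4^k, and the promoterless control shows whether synthesis shifted that frequency. Use both baselines. Bright and dim clones passed through the same filter, so comparing them can miss its effects.

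Fourth, remake the library with a different translation strength, including your best promoter, recloned, as a reference. If stronger promoters emerge only when translation is reduced, protein burden was limiting. If none emerge, the maximum remains unproven. A weak ribosome binding site need not protect against transcription or the transcript itself.

Fifth, hold each enriched motif constant in an otherwise random library and assay it. It may have spared cells by lowering activity. Even the extended −10 motif, which assists poor promoters, can reduce output in tandem copies beside consensus boxes, probably by hindering polymerase escape.

This behavior is documented in only one E. coli plasmid and reporter system, and its mechanism is unsettled. Where your yields and composition match the controls, ordinary sampling statistics are reasonable. Where they do not, report the strongest promoter recoverable in that construct. You may try repression until assay, a single-copy construct or an unrelated reporter, but trust these unproven fixes only if yield and composition approach control values.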